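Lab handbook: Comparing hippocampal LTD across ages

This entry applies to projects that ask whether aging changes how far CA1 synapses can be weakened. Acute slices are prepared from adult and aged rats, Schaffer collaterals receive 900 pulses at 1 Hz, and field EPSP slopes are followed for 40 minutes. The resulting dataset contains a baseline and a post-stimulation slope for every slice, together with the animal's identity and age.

Such data usually come from slices taken one after another following a short recovery. However, LTD develops over hours in cut tissue, and aged tissue lags. Even groups tested at identical times can thus show a deficit that later fades.

1. Write down the dissection time, because all scheduling counts from it.
2. Store slices for five hours or more at 28–30°C in carbogenated solution containing, in mM, 124 NaCl, 3.5 KCl, 2.5 CaCl₂, 1.5 MgSO₄, 26.2 NaHCO₃, 1.2 NaH₂PO₄ and 11 glucose. Keep calcium/magnesium above 1.5, since equal concentrations delay and shrink LTD.
3. Submerge each slice in this solution at 25–28°C. Give it at least 10 minutes to stabilize and 10 more for baseline. Stability alone does not show readiness for LTD.
4. **Begin the train 5–7 hours after dissection, with times balanced across ages.** This step matters most, because an aged response that is half the adult one at four hours can be comparable by six. Budget two slices per rig.
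5. Compute percentage LTD as 100 × (1 − slope 30–40 minutes after the train / baseline slope), which normalizes each slice to itself.
6. Before the main series, pilot a range of times and verify that both age curves plateau in your window. Test the age-by-time interaction with slices nested within animals, because pooling conceals the lag.
7. Confirm blockade by 80 µM D-APV in that window to establish NMDA receptor dependence.
8. If aged slices lag early, try 100 µM D-serine on separate slices. Rescue suggests weak co-agonist site activation. Omit it otherwise, as it can push late aged LTD above adult levels.
9. For general claims about aging, report 3–5 and 5–7 hours separately, because waiting might mask a real impairment.

The timings rest on one laboratory's male rats and may differ with juveniles, warmer baths, higher calcium or other induction protocols.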